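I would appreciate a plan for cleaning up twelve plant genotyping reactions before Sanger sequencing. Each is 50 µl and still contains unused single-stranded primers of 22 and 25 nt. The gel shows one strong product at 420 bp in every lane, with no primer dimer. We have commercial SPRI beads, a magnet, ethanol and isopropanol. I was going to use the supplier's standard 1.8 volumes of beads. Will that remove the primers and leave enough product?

Yes, the standard cleanup suits these samples. Bead recovery needs special attention when the DNA you want is a short single strand, roughly 20 to 70 nt. Such strands need isopropanol matched to their length, and even 40% leaves most DNA under 40 nt unbound. Your product is a 420 bp duplex, which binds readily with the PEG and salt in the suspension. Your only short strands are primers that you want to discard, so no isopropanol is needed.

1. Bring the beads to room temperature and resuspend them fully, so that every reaction receives the same mixture.

2. Add 90 µl of suspension to each 50 µl reaction. Pipette up and down about ten times, then leave for five minutes to bind.

3. Stand the tubes on the magnet until the liquid is clear. Remove the supernatant, which contains the primers and unused nucleotides, without touching the pellet.

4. With the tubes still on the magnet, add 200 µl of fresh 70% to 80% ethanol, following your supplier's specification. Wait thirty seconds and remove it. Repeat once.

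5. Remove the last droplets with a fine tip and air-dry briefly. Stop before the pellets crack, since overdried beads are harder to resuspend.

6. Take the tubes off the magnet, resuspend each pellet in 40 µl of water, and wait two minutes.

7. Return the tubes to the magnet and transfer the clear eluates to fresh, labeled tubes.

8. Measure each concentration and dilute to your sequencing facility's requirements. Supply only one primer per sequencing reaction.

You should recover most of the product, and a strong band normally provides plenty for reads in both directions.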